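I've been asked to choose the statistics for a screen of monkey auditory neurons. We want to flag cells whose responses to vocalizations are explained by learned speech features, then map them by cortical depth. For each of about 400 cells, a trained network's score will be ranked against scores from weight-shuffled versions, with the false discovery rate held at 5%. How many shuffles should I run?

Testing hundreds of cells raises the familiar fear of chance hits, but the false discovery correction already covers multiplicity.

Before counting draws, I should ask what they're drawn from. When a null model is handicapped in ways unrelated to the hypothesis, beating it is easy, and extra draws only make the wrong test more precise.

My null is supposed to mean "no learning". Shuffled networks can also mean "less information about the sound", probably because their units saturate, and vocalizations can be hit particularly hard. A cell that merely follows energy in one frequency band could beat every shuffle. I'd flag it as depending on learned features, and our depth map might show little more than where cells respond to sound.

So the ensemble should consist of independent default initializations, which usually preserve the input information that shuffling can destroy. Each will get our usual preprocessing and none of the checkpoint's weights or normalization statistics. I'll start with a handful of seeds and compare their early layers with a regression on the network's own input, using the same lags. Rough agreement lets me proceed, while a big shortfall means hunting for saturated or silent units. Only then will I add enough seeds to resolve the corrected threshold, and flag cells where the trained network beats those.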